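## Later surveys, higher calf ratios

No calves are born in autumn, so it seems safe to assume that a late survey can only lower the calf:cow ratio. Yet in Newfoundland woodland caribou during population growth, later autumn surveys record higher ratios, by about 10 calves per 100 cows per month. This is an average over surveys from different herds and years, rather than a rise followed through one herd's autumn. During that population's later decline, the effect is small or absent.

Watch for it whenever you compare ratios from partial herd counts made on different dates. Ignoring the dates, or calling the later survey conservative, risks reporting an improvement in calf survival that never happened.

## Possible explanations

One possible explanation is that cows with calves rejoin visible groups later than other cows. Alternatively, late surveys may have coincided with better calf years or different methods.

## Check and adjust for survey date

Regress your historical ratios on day of year, with a herd term and a linear year trend, fitting growth and decline periods separately. Multiply both 95% confidence limits of the date slope by the gap between your survey dates. If either product could explain the difference between years, report the change as unestablished.

A workable adjustment, though not known to improve accuracy by itself, is to move each ratio to a reference day within your sampled dates:

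adjusted ratio = observed ratio − daily slope × (survey day − reference day)

Repeat this with both confidence limits, even when the slope is nonsignificant, and carry that range into your comparison along with sampling error.

## Other herds and species

Whether the pattern extends to other caribou populations or herding ungulates is uncertain, so run the check there too, whether they are growing or declining. Without local history, the first thing to try is a pair of rough scenarios: suppose that a 60-day delay adds 3 calves per 100 cows, then about 20, and scale these to your gap.

Schedule future surveys on matching dates. For existing surveys on different dates, claim a change only when it exceeds what timing and sampling error could explain.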